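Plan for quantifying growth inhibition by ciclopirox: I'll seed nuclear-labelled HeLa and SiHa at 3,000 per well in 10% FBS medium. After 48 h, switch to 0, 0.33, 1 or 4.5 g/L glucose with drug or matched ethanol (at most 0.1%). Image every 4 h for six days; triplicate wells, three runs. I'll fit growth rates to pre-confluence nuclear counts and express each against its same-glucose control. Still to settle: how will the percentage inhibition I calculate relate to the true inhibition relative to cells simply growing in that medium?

My denominator is growth with ethanol, whereas the quantity I want refers to medium alone, so I first ask what the ethanol does. At 0.1% it is about 17 mM, well below the concentrations that usually slow these lines, and some will evaporate. Could it feed glucose-starved cells instead? These cells have little capacity to oxidise ethanol, and glutamine is a much more accessible fuel, so I doubt it. A proportional effect shared by drug and vehicle wells cancels anyway. Even if ethanol slowed only the control by 5%, a true 50% inhibition would read as about 47%.

Next I consider the nuclear label and imaging. Brief exposures every four hours should cause little damage, and both arms receive them. Dead cells can remain fluorescent for a while, which could understate killing when ciclopirox, by chelating iron, impairs respiration in low glucose. That would require many corpses to be counted as intact nuclei, and their shrunken appearance should be evident in the images.

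The serum also brings roughly 0.1 g/L glucose unless it is dialysed, and the cells will draw down the low-glucose media over six days. The stated concentrations are therefore nominal starting values, but untreated cells in those media face the same limitation. It matters to the ratio mainly if I fit across a starvation plateau or the control barely grows.

I expect the calculated inhibition, 100 × (1 − drug rate/control rate), to closely match the true growth-rate inhibition in each medium, with any ethanol bias amounting to a few percentage points at most. I would fit over a window in which the same-glucose control is still growing, read values above 100% as net cell loss, and report absolute rate differences wherever control growth is near zero.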